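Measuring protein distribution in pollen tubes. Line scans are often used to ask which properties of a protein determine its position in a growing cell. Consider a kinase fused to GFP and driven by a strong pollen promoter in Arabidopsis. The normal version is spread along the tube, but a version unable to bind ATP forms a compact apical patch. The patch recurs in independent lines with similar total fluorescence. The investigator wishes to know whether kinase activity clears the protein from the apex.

The patch must first be shown to survive a change of tag. Many GFP variants have a slight affinity for themselves, which might retain a fusion once it is locally abundant. An inactive kinase may reach that abundance where an active one does not. Thus neither the normal GFP fusion nor equal total fluorescence is a sufficient control, and additional lines inherit the same weakness.

Identify the GFP variant, then fuse both kinases to an unrelated monomer such as mScarlet without altering promoter, linker or orientation. Verify that the new wild type remains functional. Scan all four constructs at comparable expression and compute (apex − background)/(shank − background) from mean intensities, where one signifies no enrichment. Judge each difference against variation among lines.

Enrichment under both tags justifies studying transport, beginning with a vesicle marker in another color. Enrichment confined to GFP should be reported as a probable artifact. Because either tag could be at fault, resolve conflicts by immunostaining the untagged mutant, ideally at native levels. The frequency and mechanism of such artifacts remain poorly established.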